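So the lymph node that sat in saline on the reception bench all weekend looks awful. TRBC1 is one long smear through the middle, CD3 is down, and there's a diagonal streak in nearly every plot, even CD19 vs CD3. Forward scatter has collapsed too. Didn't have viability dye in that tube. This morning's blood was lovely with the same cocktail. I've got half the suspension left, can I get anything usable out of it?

Possibly, and it's worth one attempt today. That pattern is dead cells binding antibody nonspecifically, and this morning's blood clears your cocktail. Keep the suspension cold and check a few microlitres with trypan blue. If almost everything is dead, save it for DNA. Otherwise, reserve an aliquot for PCR and restain the rest.

- Filter and wash gently, at about 300 g for five minutes. Skip dead cell removal unless cells are plentiful, as losses are heavy.
- Add a viability dye, either a fixable one in protein-free PBS before the antibodies, or 7-AAD ten minutes before running unfixed, if that channel is free.
- Block with serum or Fc block, stain one tube and acquire all of it.
- Gate live, CD45-bright singlets and exclude CD19/CD3 double positives.

Only trust TRBC1 if the diagonal disappears and residual normal T cells split into clear positive and negative peaks. If it still smears, report it as uninterpretable, since dying cells can mimic a dim clone. Even a polytypic result can't exclude lymphoma, because tumour cells may have died first.

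Your fallback is TCR and immunoglobulin gene PCR, as DNA outlasts surface staining, plus histology. Get any remaining tissue into formalin and warn the pathologist now that a repeat biopsy may be needed.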